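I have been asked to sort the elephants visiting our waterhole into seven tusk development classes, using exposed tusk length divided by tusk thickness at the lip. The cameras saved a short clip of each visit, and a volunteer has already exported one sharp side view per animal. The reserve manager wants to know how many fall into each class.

Most people would simply measure those exports. But a convincing profile can hide a tusk angled toward the lens, which shrinks its length by the cosine of the tilt while leaving thickness alone. At 25 degrees I would lose nearly a tenth, enough to demote borderline elephants.

I will step through every clip and measure where the tusk lies most nearly perpendicular to the line of sight, since neighboring frames reveal tilt that one picture conceals. Where clips are too brief, I will merge classes and report that scores probably run low.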